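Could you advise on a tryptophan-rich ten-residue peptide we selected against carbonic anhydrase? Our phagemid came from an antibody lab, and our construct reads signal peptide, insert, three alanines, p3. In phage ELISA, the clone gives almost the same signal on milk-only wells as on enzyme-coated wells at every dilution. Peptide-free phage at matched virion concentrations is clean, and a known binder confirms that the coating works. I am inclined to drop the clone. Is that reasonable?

Yes. A selective hydrophobic peptide can look sticky when joined to p3 through an antibody vector's long tagged linker, and such a clone deserves retesting on a minimal spacer. Yours already sits on three alanines, so there is no long linker to blame or remove.

Read the ELISA as you normally would: this clone shows no useful selectivity. Set it aside and advance clones that prefer the enzyme. If you want to know what it binds, compare bare plastic, milk and a second blocker, then deplete against the responsible material before your next selection.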